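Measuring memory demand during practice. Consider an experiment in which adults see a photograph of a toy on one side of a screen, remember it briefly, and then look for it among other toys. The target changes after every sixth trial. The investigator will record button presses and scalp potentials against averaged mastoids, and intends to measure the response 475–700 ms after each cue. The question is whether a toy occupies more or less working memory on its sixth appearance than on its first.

Judge memory load from behaviour and contralateral delay activity (CDA), the lateralised index of visual storage. Calculate CDA as contralateral minus ipsilateral voltage at PO7/8 and P7/8 over 300–1000 ms, and compare it, response time and errors across presentations 1, 2, 3–4 and 5–6. All three decline when adults keep searching for one photographed object.

Over those same trials, the generally negative voltage at 475–700 ms moves upward. Treated as a conventional late positive component, it would imply mounting load. Scalp voltage is a sum of sources, however, and an upward shift cannot distinguish added positivity from lost negativity.

To describe the shift, first examine its sign at Fz, Cz and Pz and its scalp distribution. Against a 200 ms pre-cue baseline, take separate means for the N2 (200–250 ms, Cz), the N400 (350–450 ms, most negative on first presentation) and the late interval (Cz). For the toy experiment, report the late effect as reduced negative voltage, and read better performance with a smaller CDA as reduced demand by the sixth appearance.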